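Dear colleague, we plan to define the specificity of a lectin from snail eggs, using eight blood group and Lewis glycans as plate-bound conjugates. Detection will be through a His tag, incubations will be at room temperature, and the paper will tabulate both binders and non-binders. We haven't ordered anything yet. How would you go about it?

I would think hardest about your non-binders, because you will be judging a natural interaction from a stripped-down version of one participant. Neighbouring parts often add contacts or hold a site in a usable position, and without them a real partner can look inert.

The blood protein alpha-1-antitrypsin offers an example. In one variant, a fucose sugar helps it capture an enzyme, but trimming the sugar chain's tips erases that benefit with the fucose still attached. The fucose probably works by repositioning those tips.

Your glycans will have a spacer and carrier in place of their usual surroundings. If these display one badly, the lectin will seem more selective than it is. Poor access is only the suspected explanation, and nobody can say how often it happens.

A glycan can bind on one carrier and look negative on another, so buy all eight as both polyacrylamide and albumin conjugates, with the bare carriers for background. Coat them side by side at about 10 µg/ml and titrate at room temperature and 4°C. Even verified coating won't prove that your lectin can reach the sugar, so also test phenotyped saliva. Count a reproducible, specific signal on either carrier as binding, and leave any negative that saliva contradicts as unresolved.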